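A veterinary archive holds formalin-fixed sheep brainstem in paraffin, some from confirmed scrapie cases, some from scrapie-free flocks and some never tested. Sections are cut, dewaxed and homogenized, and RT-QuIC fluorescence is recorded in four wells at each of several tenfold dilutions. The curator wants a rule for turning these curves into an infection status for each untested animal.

A well can rise from the animal's own seeds, microtome carry-over or spontaneous aggregation. Carry-over can repeat just as infection does, so remove it physically: deface and sample with separate new blades, and recut suspects.

Spontaneous reactions remain, varying by laboratory. Dewaxed tissue amplifies at 10⁻² to 10⁻³, but negatives may too, and accepting any dilution adds chances for error. Excessive dilution, however, loses real seeds.

Therefore use the one dilution best separating positives from dozens of matched negatives. Begin at 10⁻⁴ tissue (10% homogenate, 1:1,000), a human-derived value that needs titrating for sheep.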